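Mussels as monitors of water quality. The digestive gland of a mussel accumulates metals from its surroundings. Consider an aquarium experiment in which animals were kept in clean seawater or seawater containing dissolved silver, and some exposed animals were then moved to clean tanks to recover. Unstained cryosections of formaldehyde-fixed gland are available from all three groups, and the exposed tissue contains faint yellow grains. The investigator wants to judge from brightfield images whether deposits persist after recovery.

The colour of a silver deposit can depend on the light it has received as well as on the silver present. In fixed fruit fly nephrocytes, yellowish inclusions become lastingly brown after seconds of UV. If mussel deposits behave similarly, sections imaged straight away could suggest clearance simply because the remaining grains are too faint to see. Guarding them from UV would preserve that faintness. The remedy is to develop all sections with one controlled dose, once you have established that this tissue responds.

First, warm up a mercury lamp and put a spare section from an exposed animal under the imaging objective. Take a brightfield reference picture. Open the fluorescence shutter with the DAPI filter in place, pausing for pictures at accumulated times of 5, 10, 20 and 40 seconds. Use the time at which browning levels off. The 10 seconds used for flies is merely a guide, and grains that do not darken gain nothing from the treatment.

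Second, irradiate clean-water sections for the same time. This check is essential because digestive gland contains natural yellow-brown pigment, including lipofuscin. Compare pictures from before and after. If these sections darken similarly, the change cannot be attributed to silver.

Third, choose camera settings on a developed section from the exposed group and keep them throughout. Any fluorescence images should be collected before development, at equal exposures, to avoid losing signal to bleaching.

Fourth, work through all three groups. Select and focus each field in brightfield, deliver the timed UV dose, close the shutter, and capture a series of brightfield planes for focus stacking. Include fields that appear clear. Hold the objective, attenuation and fluorescence field diaphragm fixed, and never let exposed areas overlap.

Finally, compare the presence and distribution of grains that have browned. How much contrast development adds has not been measured, and darkness is not a calibrated assay, so use elemental analysis if you need the amount of silver retained.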